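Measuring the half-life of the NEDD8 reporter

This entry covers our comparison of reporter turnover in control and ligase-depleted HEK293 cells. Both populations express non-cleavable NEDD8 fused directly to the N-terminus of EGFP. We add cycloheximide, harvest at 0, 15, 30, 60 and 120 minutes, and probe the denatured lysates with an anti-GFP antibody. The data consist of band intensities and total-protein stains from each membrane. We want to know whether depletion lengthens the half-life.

1. Keep the existing construct. Direct NEDD8-GFP fusions need a spacer when mammalian experiments depend on their fluorescence, but an antibody detects the protein whether or not it glows.

2. Quantify the fusion near 36 kDa within the linear range, excluding free GFP near 28 kDa, which decays differently.

3. Normalize to total protein and then to time zero, to correct for loading and starting abundance.

4. Fit the natural logarithm against time. The slope is −k, so the half-life is 0.693/k.

5. Compare half-lives across independent chases, because individual blots vary.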